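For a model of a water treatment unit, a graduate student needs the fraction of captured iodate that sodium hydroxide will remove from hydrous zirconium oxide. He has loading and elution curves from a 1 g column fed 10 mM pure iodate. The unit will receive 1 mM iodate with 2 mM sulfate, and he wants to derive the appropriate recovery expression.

Most people would first take the unrecovered iodate from the existing curves and treat it as a constant. To see why that fails, write uptake as q = e + s, where e is elutable and s stays behind. Recovery is then R = 1 − s/q.

Strong pure feed gives q near 1 mmol/g and s around 0.1 to 0.2 mmol/g. The unit's feed lowers q to a few tenths or less. Holding s fixed can therefore drive R toward zero, while holding s/q fixed keeps it around 80 to 90%. In reality, s nearly vanishes with such feed and R approaches one. Competition by sulfate for the resistant sites is a plausible but unconfirmed reason.

Because s depends on loading, he must load fresh oxide with the unit's feed at its real pH. Each effluent fraction of volume ΔV and concentration C adds (C₀ − C)ΔV to the bed, where C₀ is the feed concentration. He should sum these terms, including negative ones, until C settles at C₀. A brief rinse and exhaustive stripping with 0.1 M NaOH then release an amount N, giving R = N/Σ(C₀ − C)ΔV. Repeating after acid reconditioning shows whether the first cycle runs low.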